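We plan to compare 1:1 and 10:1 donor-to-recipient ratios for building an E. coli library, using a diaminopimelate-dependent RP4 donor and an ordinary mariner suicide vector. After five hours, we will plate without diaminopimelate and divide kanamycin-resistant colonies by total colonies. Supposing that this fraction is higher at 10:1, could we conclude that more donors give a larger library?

Donor carryover won't inflate your counts, because the donor cannot grow without diaminopimelate.

My concern is that you would judge a stronger treatment by an indirect score. Increasing the dose can destroy useful product while such a score stays reassuring. Heavily sulfur-modified scaffold for DNA origami still amplifies reasonably well by PCR, for example, yet folds badly, possibly because its base pairing is weakened.

Your edited fraction could reassure you in the same way. It counts only survivors, so it can rise while the number of mutants falls, leading you to select the poorer condition.

Ordinary suicide vectors provide no entry exclusion, and excess donors can kill recipients by mating with them again and again. Report absolute edited cells per mating, and divide viable recipients by those in a donor-free control. At both ratios, in triplicate, also test a vector expressing the exclusion gene trbK from within the transposon. If killing is limiting your library, this version should improve survival at 10:1 and recover more edited cells.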